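Anyone truncating a protein would assume that once a short deletion kills it, longer ones will too. Yet removing the whole region sometimes brings activity back, possibly because the stump left by shorter cuts misfolds or obstructs the rest. A dispensable region gets called essential.

Immunologists meet something similar. In some virus-infected mice, depleting either CD4 or CD8 T cells lowers survival, while depleting both leaves it near normal. Nobody knows why, though the subset left behind may do damage. In both cases, I note, taking away more can hurt less.

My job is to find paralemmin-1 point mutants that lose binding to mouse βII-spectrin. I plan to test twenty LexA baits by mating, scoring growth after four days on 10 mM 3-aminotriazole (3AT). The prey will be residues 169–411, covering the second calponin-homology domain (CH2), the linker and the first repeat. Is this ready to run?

I have chosen one truncation and trusted everything left in it to be harmless. But retained material can hold down an activity that the remainder has by itself.

My counterpart to the stump, or the surviving T cells, is CH2's first helix, which probably masks the binding site. The resemblance is imperfect: a clean boundary can cure the truncation problem, whereas my boundary is already clean. With this prey even wild-type bait interacts weakly, so I would have little signal to lose, and mild mutants could look as dead as severe ones.

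So it isn't ready. Dropping the first CH domain is insufficient, and I need to start inside CH2. I'll build 185–411, which lacks that helix and supports growth with wild-type bait at 100 mM 3AT. First I'll compare it with 169–411 across 0–200 mM, including 1, 2, 5 and 10 mM, and confirm expression. Then I'll rank the mutants against 185–411 over that range.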